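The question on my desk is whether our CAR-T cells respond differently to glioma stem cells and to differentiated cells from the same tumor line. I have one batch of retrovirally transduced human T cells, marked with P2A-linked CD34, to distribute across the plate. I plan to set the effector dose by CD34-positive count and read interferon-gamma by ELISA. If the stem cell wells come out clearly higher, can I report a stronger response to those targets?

What matters most is giving both target types the same dose from one well-mixed effector suspension. I will also match viable target numbers, use the same assay medium and incubation time, and include effectors alone and targets alone for background.

Does dosing by CD34 cause trouble here? It could if I were comparing constructs. In retrovirally transduced primary human T cells, one CD8-hinge CAR is poorly expressed when linked to P2A-CD34, although the marker looks good. Matching that culture to another by CD34 would make a shortage of receptor resemble a design flaw, and I would want to see the CAR protein from each before judging.

My plate, however, gets a single batch. Whatever amount of CAR those cells carry, they bring the same amount to the stem cells and to the differentiated cells. An expression difference between constructs cannot produce the gap, and a CD3ζ blot would not change how I read it.

I will run the ELISA as planned and, if the replicates agree, report that this batch responds more strongly to the glioma stem cells.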